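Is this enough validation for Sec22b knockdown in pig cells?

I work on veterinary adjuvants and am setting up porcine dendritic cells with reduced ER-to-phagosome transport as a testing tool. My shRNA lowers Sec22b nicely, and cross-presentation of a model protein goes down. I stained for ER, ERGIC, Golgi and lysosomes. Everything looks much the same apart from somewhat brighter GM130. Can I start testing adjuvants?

**Best answer:** Your panel contains no storage endosome marker. In mouse dendritic cells, Sec22b shRNA can wipe out most of those vesicles while giving just your picture of normal ER, normal lysosomes and brighter GM130. They hold IRAP (insulin-regulated aminopeptidase), and losing that protein is enough to rush phagosome maturation and cut cross-presentation. Your tool might therefore disturb two pathways.

Find IRAP and syntaxin 6 antibodies that work in pig, and use each together with anti-Sec22b. Syntaxin 6 tells you whether more than IRAP has gone. Scan ten or more confocal slices below saturation, with the same settings for your non-targeting cells. Then make scatterplots with one point per cell, putting Sec22b on the horizontal axis and mean marker intensity on the vertical.

If both stay at control brightness in well-silenced cells, this problem is improbable. If both fade, test phagosome maturation and phagosomal calnexin separately before interpreting adjuvant effects.

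I wouldn't assume pigs behave identically. The mouse evidence involves a single hairpin and lacks rescue, so see whether resistant Sec22b reverses any changes you find.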